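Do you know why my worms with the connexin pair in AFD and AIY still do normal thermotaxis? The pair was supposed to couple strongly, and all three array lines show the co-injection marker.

My best bet is that one connexin is missing from the AFD to AIY contact, since the marker only confirms that the array is present. Image tagged versions, looking for overlapping puncta in the nerve ring.

If signal is absent, check the promoters (usually gcy-8 and ttx-3), codon optimise, add introns and reinject at around 25 to 50 ng/µl. If it stays in the soma, try moving the tag or lowering expression. If it varies between worms, score only those expressing in both neurons.

With good puncta, suspect the assay. Raise worms at 15 or 20°C and start them above that temperature, where the expected warm preference should stand out. Include Cx36 in both neurons as a positive control. If only that works, image AIY calcium during warming to see whether your pair alters transmission.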